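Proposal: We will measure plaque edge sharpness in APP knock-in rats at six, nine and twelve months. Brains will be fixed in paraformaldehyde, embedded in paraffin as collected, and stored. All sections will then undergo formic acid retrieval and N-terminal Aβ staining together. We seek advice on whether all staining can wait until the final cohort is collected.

Review: This schedule commits every specimen to an irreversible preparation before anyone sees whether it preserves the feature of interest. Delicate structures can be altered by processing, and a single late batch reveals this only when nothing is left to prepare differently.

In APP knock-in mice, paraformaldehyde followed by formic acid makes plaques look diffuse and can obscure Aβ38, possibly because rapidly formed deposits fix poorly. Bouin's fluid gives solid plaques. For rats this is only a suspicion, but if it holds, a year's work would understate edge sharpness.

Please schedule a pilot first. Perfuse a few plaque-bearing rats with saline, and fix one hemisphere in Bouin's for a day and the other in paraformaldehyde. Give both four minutes of 98% formic acid, stain for N-terminal Aβ, Aβ38 and Aβ42, and image identically. If Bouin's gives firmer edges, adopt it for every cohort before deferring the remaining staining.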